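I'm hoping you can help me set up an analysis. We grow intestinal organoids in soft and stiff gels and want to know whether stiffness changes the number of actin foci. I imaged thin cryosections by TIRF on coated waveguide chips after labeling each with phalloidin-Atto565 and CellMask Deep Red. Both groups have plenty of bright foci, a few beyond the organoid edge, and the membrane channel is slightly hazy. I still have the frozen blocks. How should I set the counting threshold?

Cut new sections before choosing a threshold. Phalloidin used alongside CellMask leaves bright deposits on waveguides, and a brightness cutoff cannot reliably separate those from real foci.

1. From each block, put neighboring sections on different chips. Label one with phalloidin at around 1:100 and its partner with CellMask at 1:2,000, for 15 minutes in room-temperature PBS. Wash each twice for 5 minutes, never sharing liquid.
2. Set your threshold and count on the phalloidin-only sections, once you have seen that the surrounding chip is clean.
3. Co-stain one extra section and image it identically. The evidence for this effect is sparse, and spots appearing only with both dyes would confirm it in your material. A blank chip given both would not separate the pairing from one sticky dye.
4. Reduce the haze, which is probably CellMask bound to the chip, by illuminating through the waveguide until it stops fading.

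Your existing images can still illustrate the apical actin band. Label their scattered dense foci as probable co-staining artifacts and leave them out of the stiffness comparison.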